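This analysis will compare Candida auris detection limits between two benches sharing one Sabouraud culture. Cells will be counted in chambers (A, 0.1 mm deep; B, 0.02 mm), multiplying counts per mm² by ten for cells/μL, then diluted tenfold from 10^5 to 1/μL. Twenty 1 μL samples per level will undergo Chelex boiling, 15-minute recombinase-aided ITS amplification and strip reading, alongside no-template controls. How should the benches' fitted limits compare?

Let's imagine we finish with clean no-template controls and two smooth detection curves, yet wrongly conclude that one bench is more sensitive. What could those checks have missed? They can reveal contamination or erratic amplification, but neither tells us whether the concentration written on a tube is true. That takes us back to the counting.

Over one square millimeter, chamber A holds 0.1 cubic millimeters, or 0.1 μL, so multiplying by ten is correct. Chamber B holds only 0.02 μL over the same area, so its multiplier must be fifty. If our shared suspension contains 10^6 cells/μL, A reports that correctly while B reports 2 × 10^5. To reach the starting level, A dilutes tenfold and B only twofold. Every tube in B's series then contains five times its labeled concentration.

Is that large enough to matter? It is a shift of 0.7 log units, which twenty samples per level should generally reveal if the series spans the transition. If both benches really reach 95% detection at 50 cells per sample, A will report about 50 cells/μL and B about 10.

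We should also consider chance sampling at the bottom of the series. At a true 1 cell/μL, only about 63% of 1 μL samples contain a cell, whereas B's equivalent tube delivers at least one over 99% of the time. Even a nearly perfect assay would therefore favor B, although B might then be positive throughout and give only an upper bound on its limit.

We should expect B's fitted limit to look about fivefold lower than A's, even with identical assay performance. We need to multiply B's counts by fifty before diluting, or multiply its existing concentrations and fitted limit by five. After that correction, the benches should agree within fitting uncertainty.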